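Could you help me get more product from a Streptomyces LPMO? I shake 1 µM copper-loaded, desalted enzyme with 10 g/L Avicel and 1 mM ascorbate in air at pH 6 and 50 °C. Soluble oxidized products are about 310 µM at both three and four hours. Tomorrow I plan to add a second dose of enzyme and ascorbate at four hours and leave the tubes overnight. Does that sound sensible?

Your product accounts for only about a third of the ascorbate, at one molecule per cleavage. Side reactions consume some too, but the enzyme may have failed with reductant still available. Another 1 mM could then lower your yield, probably by generating peroxide that damages the new enzyme.

Split tomorrow's stalled suspension five ways. At the original doses, add enzyme, ascorbate, both, Avicel plus ascorbate, or nothing. Compare dilution-corrected gains after about 20 hours. If enzyme alone restarts production, use that, and include ascorbate only if the combination does better.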